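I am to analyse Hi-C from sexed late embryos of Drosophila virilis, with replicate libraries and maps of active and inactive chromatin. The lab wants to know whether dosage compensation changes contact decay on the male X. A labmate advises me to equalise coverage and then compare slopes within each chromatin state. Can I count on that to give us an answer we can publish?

I can count on it to exclude a depth artefact and show which chromatin shifts. It cannot establish that compensation is responsible. These flies pair their homologs in somatic cells, so the male X also differs in having no partner, however I sample the reads.

In late D. melanogaster embryos the male X slope is about 0.1 less negative, with lost pairing a likely contributor. That shift is not established in D. virilis, so here the comparison serves as a check.

I will downsample raw reads, then balance each chromosome separately at 25 kb without its first two diagonals. Using the median signal P at each separation s, I will fit log P = a + b log s across 50–375 kb. For each state, I will set the male X against the autosomes and the same regions in females.

If neither state differs beyond replicate variation, I will carry on as usual. If only active chromatin moves, I will look into activity first. If both move, I will report pairing and compensation as candidates and propose perturbing one alone.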